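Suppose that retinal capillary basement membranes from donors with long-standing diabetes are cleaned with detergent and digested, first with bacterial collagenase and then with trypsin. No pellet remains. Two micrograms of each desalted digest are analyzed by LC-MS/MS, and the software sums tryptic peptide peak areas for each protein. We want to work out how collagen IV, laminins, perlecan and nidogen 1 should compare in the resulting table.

Begin with one chain. Its area is approximately A = n × R, where n is the amount injected and R is the summed response of its identified peptides.

For collagen IV, split the response into R(helix) + R(NC1). Collagenase creates nontryptic ends, so the first term shrinks. Stopping there suggests a minor hit. However, NC1 domains resist collagenase, and analyzing the whole digest retains them. With large n, the product n × R(NC1) can stay large despite low coverage. This mechanism is plausible but untested, and mapping peptide areas onto domains lets you examine it.

The algebra does not fix the size. In practice, expect collagen IV near 15–20% of matrix signal, comparable to or somewhat below laminins, generally above perlecan, and several times nidogen 1.

The main trimer contains two α1 chains and one α2, so similar responses imply A(α1)/A(α2) ≈ 2. Use that as a rough check. Then report 100 × summed collagen IV area / total matrix area, excluding cellular proteins. Without absolute standards, this describes signal and may understate collagen content.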